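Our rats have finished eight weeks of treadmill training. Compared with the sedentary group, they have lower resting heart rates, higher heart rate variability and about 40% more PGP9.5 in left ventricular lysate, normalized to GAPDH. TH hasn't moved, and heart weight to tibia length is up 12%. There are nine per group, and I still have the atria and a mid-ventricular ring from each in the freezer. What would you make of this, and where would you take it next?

Your rats look well trained, with the expected bradycardia and modest hypertrophy, but a PGP9.5 blot can't show nerve growth. PGP9.5 is the deubiquitinase UCHL1, and myocytes make most of it even in healthy mouse ventricle. Rats are probably similar, so my first suspicion is the myocytes, though you'll need sections to tell whether training raises it there. More cholinergic innervation would fit the flat TH, but those fibers are sparse in ventricle and would have to expand enormously to add 40%.

Recheck the blot against total protein, since training can shift GAPDH, and report it as total myocardial UCHL1. Then cut 10 to 20 µm cryosections from the rings, postfix for ten minutes in 4% paraformaldehyde, and stain PGP9.5 with TH or VAChT, plus troponin T for myocytes and wheat germ agglutinin for cell outlines. Count only fibers outside myocytes, working blind. Express them per myocyte as well as per area, because hypertrophy dilutes density.

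More fibers would support growth, and CGRP would test for sensory nerves if neither marker accounts for them. Brighter myocytes or interstitial cells would point to remodeling, while brighter but equally numerous fibers would suggest more protein per axon.

The atria are the better place to explain the heart rate. Section the sinus node region for VAChT and HCN4 before homogenizing anything. Slower rates themselves raise variability, so in your next cohort, use atropine and propranolol to separate autonomic tone from intrinsic slowing.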